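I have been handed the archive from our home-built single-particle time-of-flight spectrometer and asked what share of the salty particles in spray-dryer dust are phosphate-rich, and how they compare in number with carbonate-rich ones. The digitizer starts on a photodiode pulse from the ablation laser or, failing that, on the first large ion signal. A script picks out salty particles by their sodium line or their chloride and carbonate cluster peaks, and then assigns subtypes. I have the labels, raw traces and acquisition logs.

My first thought is to divide the phosphate count by the salty count. But could every subtype get into that class equally easily? When an ion starts the recording, that ion and everything lighter go unrecorded, and here it will usually be Na⁺. Chloride and carbonate particles still get in on their clusters. Phosphate particles lack those clusters, so the script may discard them. Choosing clean spectra with good coverage of the phosphate peaks won't help, because the gap is at low mass.

So I probably need to count only photodiode-triggered spectra. Here is my order of work.

First, I'll label each spectrum's trigger from the logs, or from whether the early lines are present, and tabulate subtype against trigger.

Second, I'll calculate f, the photodiode-triggered share of the salty class. If all k phosphate spectra are in that group, the chance probability is f^k. If only most are, I'll use the binomial tail.

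Third, if the association is strong, I'll restrict both numerator and denominator. With k phosphate spectra among N photodiode-triggered salty ones, p = k/N, with standard error √[p(1−p)/N]. For a handful of events I'll give an exact binomial interval. This step matters most: if f is about a third, the raw share could be about threefold too low.

Fourth, I'll recount the carbonate spectra in that same subset for the ratio. Multiplying the raw ratio by f would only approximate it.

Fifth, I'll report the unrestricted share as a conservative low estimate and see whether our conclusions survive it.

I haven't shown that this loss happens on our instrument, so I'll crop complete spectra just after Na⁺ and rerun the script. If all subtypes survive equally well, I can keep both modes. I'll also search the rejected ion-triggered spectra for phosphate peaks. Finally, I must state my assumption that all subtypes trip the photodiode equally readily. If phosphate particles do so more often, I will have overcorrected.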